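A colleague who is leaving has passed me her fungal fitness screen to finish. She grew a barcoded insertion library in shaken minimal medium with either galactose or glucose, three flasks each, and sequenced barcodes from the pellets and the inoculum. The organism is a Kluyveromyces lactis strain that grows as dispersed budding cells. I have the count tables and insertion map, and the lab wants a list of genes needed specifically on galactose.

These counts come from nuclei in the pellet, so their meaning depends on how each lineage grew and mixed. In a filamentous fungus, nuclei remain in connected hyphae, and chance differences among germlings may dominate a flask. Replicates can then barely agree, and I would want to grow the pool on agar and collect new conidia.

This strain buds into dispersed cells, however. Daughters separate and remix throughout growth, so the pellet samples many independent cells of each well-represented mutant. Liquid culture was the right design, and I can analyze it as it stands.

I'll remove barcodes with very few reads and insertions at the extreme ends of genes, then convert counts to relative abundances. For each barcode I'll take log2 of its final abundance over its abundance in the inoculum, and average by gene. After the routine check of replicate agreement, I'll list genes reliably depleted on galactose relative to both the inoculum and glucose. The known GAL catabolic genes should appear, and new candidates will get individual growth curves.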